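Two arginines at set distances before a phosphorylation site make up the advertised target of an Akt-substrate antibody. The antibody nevertheless recognises some sites lacking one of them. An investigator who lists only complete motifs undercounts the detected sites, and plans too few mutations.

A search for the protein that makes malaria-infected red cells cling to uninfected ones can go similarly astray. Excluding every gene transcribed in non-clinging parasites can eliminate the true adhesin, which they may transcribe weakly. In each case, a strict shortlist drops real candidates before the decisive experiment.

**Worked case**

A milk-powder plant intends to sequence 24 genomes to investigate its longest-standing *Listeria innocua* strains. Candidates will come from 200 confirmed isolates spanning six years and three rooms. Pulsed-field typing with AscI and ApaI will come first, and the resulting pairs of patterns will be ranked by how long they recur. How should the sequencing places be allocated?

Here too, a shortlist precedes the expensive test, and whatever cannot qualify will never be examined. A pair of patterns is the counterpart of the complete motif. Because entire *L. innocua* clones can give clear AscI patterns and no usable ApaI pattern, the oldest and commonest resident might go unranked. All 24 places could then go to shorter-lived strains.

Build the ranking from every acceptable AscI pattern before allocating anything. Give each ApaI failure one repeat with a fresh plug and a control known to cut. If that control succeeds and the plug digests with AscI, make repeated failure part of the pulsotype. Then sequence early, middle and late isolates of the longest-recurring types, expressly including the ApaI non-typeable ones, whose shared failure does not establish that they are one strain.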